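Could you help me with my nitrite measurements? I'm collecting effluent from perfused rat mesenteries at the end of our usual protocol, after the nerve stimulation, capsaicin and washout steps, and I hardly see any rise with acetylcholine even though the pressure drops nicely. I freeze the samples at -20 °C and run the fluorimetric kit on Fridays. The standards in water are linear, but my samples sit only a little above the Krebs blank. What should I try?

Try collecting before nerve stimulation and capsaicin. Capsaicin releases CGRP, which can nearly abolish acetylcholine-evoked NO within an hour, and longer washout may not restore it. Prostanoids and hyperpolarization keep the pressure drop looking normal. To check, compare fresh beds after capsaicin or time-matched vehicle.

The nitrite may also be too dilute to clear your blank. Lower the flow to about 2 mL/min and collect 30-second fractions around 1 µM acetylcholine. Repeat with 100 µM L-NAME to identify the NO-dependent signal, and express results as concentration times flow.

Make standards in Krebs prepared with fresh ultrapure water, and spike one sample with 100 nM nitrite. Poor same-day recovery means assay interference, while loss by Friday means you should assay immediately or store at -80 °C.

If recovery is good but the rise stays invisible in fresh beds, use ozone chemiluminescence or measure tissue cGMP.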